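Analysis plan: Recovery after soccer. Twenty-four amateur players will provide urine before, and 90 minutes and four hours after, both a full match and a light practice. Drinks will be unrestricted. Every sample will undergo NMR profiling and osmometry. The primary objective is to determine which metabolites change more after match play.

Immediate normalization could credit the match with changes caused by drinking, because halving osmolality doubles the normalized value of any signal that does not dilute. We will therefore divide by osmolality only after two checks. First, a metabolite must remain quantifiable in each session and time compared, including its most dilute spectra. Second, its raw log concentration must rise approximately one-for-one with log osmolality, assessed within groups as well as overall. Since no validated threshold exists, we will report slope intervals. Flat signals will be examined undivided, and nondetects will be censored instead of replaced.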